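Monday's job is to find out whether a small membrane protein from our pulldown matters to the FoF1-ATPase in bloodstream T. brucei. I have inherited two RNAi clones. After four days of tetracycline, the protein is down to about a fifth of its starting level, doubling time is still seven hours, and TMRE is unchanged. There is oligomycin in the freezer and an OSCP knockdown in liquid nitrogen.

Using what is in the freezer could leave me with a false negative. These cells have ATPase to spare, and oligomycin barely separates depleted cells from normal ones. I will order carboxyatractyloside to inhibit the carrier that delivers ATP, because partial ATPase loss can lower that EC50 tenfold or more. Few knockdowns support this, so OSCP will be my check on both drugs. I will run paired resazurin curves, reaching millimolar carboxyatractyloside if needed, and divide uninduced by induced EC50. Anything beyond parental variation gets native gels and a carrier blot.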